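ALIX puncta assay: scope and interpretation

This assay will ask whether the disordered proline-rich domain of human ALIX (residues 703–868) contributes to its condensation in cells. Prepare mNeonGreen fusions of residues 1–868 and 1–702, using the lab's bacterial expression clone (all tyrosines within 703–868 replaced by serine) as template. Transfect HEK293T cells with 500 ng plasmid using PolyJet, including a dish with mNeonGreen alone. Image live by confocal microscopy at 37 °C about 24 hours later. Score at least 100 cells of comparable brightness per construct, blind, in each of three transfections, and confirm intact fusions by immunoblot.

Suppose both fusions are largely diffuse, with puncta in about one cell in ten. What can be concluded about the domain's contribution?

Nothing can be concluded about the native domain's contribution, because neither fusion contains it. The 1–868 construct inherits the template's tyrosine-to-serine substitutions, and 1–702 lacks the region altogether. Tyrosines supply much of the attraction that condenses disordered domains of this kind, so replacing them all is expected to disable condensation much as deletion would. Both fusions could therefore look diffuse even if the native domain were essential. Blind scoring, matched brightness and intact bands cannot correct this. The result shows only that the tyrosine-free domain adds no detectable puncta. Rebuild 1–868 from wild-type cDNA, verify its sequence and repeat the comparison, keeping the serine variant to test the tyrosines' role.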